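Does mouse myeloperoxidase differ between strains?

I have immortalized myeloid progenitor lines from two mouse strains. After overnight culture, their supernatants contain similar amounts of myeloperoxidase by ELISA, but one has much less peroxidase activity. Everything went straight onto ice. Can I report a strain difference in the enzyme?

Readings like these can arise when one culture generates more hydrogen peroxide, irreversibly inactivating its secreted enzyme overnight while the antigen remains measurable.

Grow both lines in the dark in complete medium, with and without catalase. Begin around 0.5 µM and find a dose where activity per antigen stops rising in both. Add 50 nM more when harvesting. Capture with an antibody against mouse myeloperoxidase and rinse before TMB, or catalase will consume your assay's peroxide. Rescue is documented in few lines, so check those paired cultures. Only a surviving gap suggests different enzymes.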